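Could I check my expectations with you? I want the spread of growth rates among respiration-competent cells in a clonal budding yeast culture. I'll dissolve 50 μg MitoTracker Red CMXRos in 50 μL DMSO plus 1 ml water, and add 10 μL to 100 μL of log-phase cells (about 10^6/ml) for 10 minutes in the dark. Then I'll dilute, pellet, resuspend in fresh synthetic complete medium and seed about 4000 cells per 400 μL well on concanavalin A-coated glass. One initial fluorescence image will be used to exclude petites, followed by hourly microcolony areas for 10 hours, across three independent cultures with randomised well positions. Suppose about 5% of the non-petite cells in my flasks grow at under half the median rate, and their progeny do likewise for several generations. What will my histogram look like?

The dye concentration catches my eye first. Your stock is about 90 μM, so the cells see roughly 8 μM, well above the usual tens to hundreds of nanomolar. CMXRos accumulates in active mitochondria and binds thiols, so could it create slow growers of its own?

To do that, it would have to halve the growth rate of some cells for hours. But you give only a ten-minute pulse, with about 0.4% DMSO, and then remove the free dye. Whatever remains bound is diluted as the cells grow, and a single fluorescence image gives little opportunity for photodamage. Assuming your medium contains the usual glucose, the cells are also mostly fermenting, and even complete loss of respiration typically costs only something like a quarter to a third of the growth rate. A brief lag or small shift is possible, but I wouldn't expect it to create or hide a group growing at under half the median.

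So I'd expect one main peak, at roughly 0.4 per hour for a healthy strain at 30°C, with a long left tail or low shoulder. About 5% of the non-petite microcolonies should fall below half the median, which is around 50 per 1,000 tracked. Because their progeny stay slow, those colonies will remain distinct, expanding less than about sevenfold in ten hours while typical ones expand roughly fiftyfold. The three cultures should give much the same shape.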